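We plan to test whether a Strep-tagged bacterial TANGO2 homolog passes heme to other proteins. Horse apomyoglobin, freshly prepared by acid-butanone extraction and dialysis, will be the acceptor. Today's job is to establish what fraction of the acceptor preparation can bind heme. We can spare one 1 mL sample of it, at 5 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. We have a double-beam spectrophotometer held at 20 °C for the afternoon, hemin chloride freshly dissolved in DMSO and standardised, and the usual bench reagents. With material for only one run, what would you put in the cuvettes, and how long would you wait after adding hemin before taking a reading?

One millilitre at 5 µM gives me 5 nmol of protein, and apomyoglobin binds one heme tightly enough that a titration should show a distinct corner. The usual method is to add hemin equally to protein and buffer, wait a few minutes each time, and follow the Soret difference near 409 nm. The corner gives the binding capacity without my having to assume an extinction coefficient for the reconstituted protein.

If that gave the wrong fraction despite careful pipetting, I would most suspect reading before binding had finished. Hemin dimerises and aggregates in aqueous buffer, and slow release of monomer could round the corner. But small additions from fresh DMSO stock will meet excess empty protein through most of the run, and capture should take seconds to a minute or so. Any lag should matter mainly near saturation, where I can watch for it.

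There is also a much slower process, because heme initially enters the pocket in two orientations that take hours or longer to equilibrate. Both occupy the site and absorb similarly in the Soret region, however, so waiting for that would not improve a count of sites. It would only give the remaining apoprotein longer to deteriorate.

At pH 7.9, a little of the ferric protein will carry hydroxide, but a constant proportion changes the slope without moving the corner. Excess hemin may stick weakly to the protein surface, which I would expect to tilt the final limb without hiding the break. Neither justifies adding a ligand or reductant.

I would put the whole protein sample in the sample cuvette and 1 mL of matching buffer in the reference, record the baseline, and add 1 µL portions of 0.5 mM hemin to both, mixing gently and reading after five minutes. Sixteen additions reach about 8 µM with under 2% DMSO. The hemin amount where the two fitted lines intersect, divided by 5 nmol, is the competent fraction. My one check would be to reread a point near the corner at ten minutes, lengthening the wait if it is still rising. I am fairly confident five minutes will suffice.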